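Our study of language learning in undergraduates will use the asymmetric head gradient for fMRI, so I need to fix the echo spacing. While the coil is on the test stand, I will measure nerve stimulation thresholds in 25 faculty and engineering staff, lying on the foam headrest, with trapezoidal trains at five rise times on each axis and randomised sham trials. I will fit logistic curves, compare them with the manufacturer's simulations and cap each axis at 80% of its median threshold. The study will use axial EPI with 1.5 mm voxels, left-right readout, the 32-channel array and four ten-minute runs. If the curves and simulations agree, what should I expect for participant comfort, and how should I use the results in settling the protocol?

Agreement with the simulations would reassure me about the coil, but it would not establish comfort. A cap at 80% of the median protects only as well as the spread allows. If thresholds vary with a standard deviation of 15 to 20%, roughly one person in six to ten would still feel something. Sham trials should handle suggestion, and five rise times should define the curves adequately, so neither worries me much.

Space inside the coil worries me more. On foam, my volunteers can settle wherever their shoulders allow, whereas the 32-channel array takes up room and fixes the head at its own height and depth. In an asymmetric gradient, a few centimetres could appreciably change the electric field across the brow and nose, where I expect left-right readout to be felt. Undergraduates may also differ from staff in build and sensitivity, and slighter ones may fit further in. I cannot confidently predict the size of the shift, and simulations using a similar adult in a similar position could share the same error.

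Time matters too. A brief train may have a higher threshold than a long 1.5 mm readout, and a tap that is trivial once could distract from language learning over forty minutes. Phase blips and slice gradients add something, though the readout should dominate. Simply slowing everything down would cost me distortion and temporal signal, so I want only the margin I need.

I will treat the 80% caps as provisional ceilings and expect that a minority may feel facial tapping. Before fixing the protocol, I will pilot about a dozen undergraduates in the actual array, stepping the real EPI sequence from longer spacing towards the cap, then completing all four runs with comfort ratings. I will adopt the shortest spacing at which none reports distracting stimulation, recognising that so small a pilot can miss the occasional sensitive participant.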